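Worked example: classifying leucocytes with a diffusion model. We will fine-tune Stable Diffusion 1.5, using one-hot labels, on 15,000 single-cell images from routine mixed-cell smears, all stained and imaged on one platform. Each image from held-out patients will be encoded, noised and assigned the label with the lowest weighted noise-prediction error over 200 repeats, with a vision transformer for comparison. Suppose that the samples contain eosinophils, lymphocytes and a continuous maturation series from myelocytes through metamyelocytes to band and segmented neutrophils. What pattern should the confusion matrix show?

A maturing neutrophil passes through no sharp boundaries. Over days, its nucleus indents, narrows into a band and separates into lobes while its chromatin condenses. After collection it typically waits minutes to hours in anticoagulant before being spread, dried and fixed. That is too brief for appreciable maturation. Prolonged storage can cause swelling and vacuoles, but routine prompt smearing should preserve the stage. Some cells are therefore caught between named categories, and spreading can fold a nucleus or hide a connecting filament. Eosinophils keep their large orange granules, and lymphocytes their compact nuclei and scant cytoplasm.

The model might instead learn staining or imaging artefacts. To dominate, these would have to predict the label in new patients. Here different cell types share the same smears, stain and platform, and patients are held out. Immature cells may cluster on certain patients' slides, but any resulting shortcut should be weak beside the visible morphology.

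Latent encoding could also blur fine chromatin or thin filaments. That would mainly worsen distinctions between neighbouring stages, while preserving gross shape and colour. The 200 repeats reduce scoring noise but cannot resolve ambiguous labels.

The matrix should therefore have a strong diagonal, with eosinophils and lymphocytes classified almost perfectly. Errors should concentrate between adjacent stages: myelocyte and metamyelocyte, metamyelocyte and band, and band and segmented neutrophil, the last probably contributing most. Distant stages should rarely be confused. The vision transformer should show much the same pattern, because both models face categories imposed on a continuum.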